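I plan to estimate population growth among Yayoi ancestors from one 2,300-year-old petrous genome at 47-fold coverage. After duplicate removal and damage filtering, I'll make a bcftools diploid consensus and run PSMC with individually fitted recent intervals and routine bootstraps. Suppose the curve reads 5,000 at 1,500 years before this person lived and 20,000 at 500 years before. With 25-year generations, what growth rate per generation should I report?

Taken at face value, the curve shows a fourfold increase over 1,000 years, or 40 generations. That gives ln(4)/40, about 0.035, or 3.5% growth per generation.

The difficulty is that those points lie only 20 and 60 generations before this person lived. PSMC infers population size from how often the two copies of the genome find a common ancestor in each time interval. With an effective size near 10,000, the chance is about 1 in 20,000 per generation, so only roughly 0.2% of the genome coalesces in your window. That is around six megabases, in perhaps half a dozen segments. Each would carry only about one heterozygous mutation, far too little to distinguish an age of 20 generations from 60, or from well beyond that. You would be estimating two population sizes from a handful of poorly dated events.

High coverage improves the genotype calls but adds no coalescent events. Fitting the recent intervals individually makes the estimates less stable, because each parameter has almost no data behind it, and a few residual false heterozygotes can shift them substantially. A fourfold swing could easily appear in a population of constant size. Bootstraps may reveal wide scatter, but narrow ones would not rule out a bias shared by every replicate. PSMC generally becomes informative for humans only from roughly 10,000 to 20,000 years before the sampled individual.

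To study this period, you would need multiple genomes of similar age and a method based on shared identity-by-descent segments or linkage disequilibrium, allowing for admixture in Yayoi ancestry. Runs of homozygosity in this individual could give a coarse indication of recent population size, but not a trend.

You should report no growth rate from these two points. Present the older, supported part of the curve and mark the recent end as unresolved.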